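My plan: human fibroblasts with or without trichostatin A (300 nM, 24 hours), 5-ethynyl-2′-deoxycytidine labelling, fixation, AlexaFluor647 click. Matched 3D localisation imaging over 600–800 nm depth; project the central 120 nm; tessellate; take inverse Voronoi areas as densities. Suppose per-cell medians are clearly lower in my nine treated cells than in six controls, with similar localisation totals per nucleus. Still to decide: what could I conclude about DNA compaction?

I could conclude that DNA is less locally compacted in the treated cells, as expected when deacetylase inhibition opens chromatin.

Each Voronoi polygon covers the area nearest to one localisation, so crowded DNA gives small polygons and high densities. A lower median means that the typical labelled site has fewer close neighbours.

The main alternative would be less label, since trichostatin A can slow replication and so reduce incorporation of the nucleoside. For that to explain a clear fall in density, treated nuclei should yield correspondingly fewer localisations. Their totals are similar, so the result points to a comparable amount of signal spread more widely. Both groups share the dye and imaging conditions, so repeated blinking should inflate their counts similarly. Projecting the same 120 nm thickness also prevents a difference in sampled depth from posing as a difference in packing.

The cell is the unit for comparison, so I will plot all fifteen medians and compare nine against six with a rank test. That is a modest sample, but enough to detect a clear separation, and independent cultures would show how reproducible its size is.

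I will report the percentage decrease in median localisation density as a relative measure of compaction, alongside the totals and density maps on a common scale. The result supports chromatin decompaction after 24 hours of 300 nM trichostatin A.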